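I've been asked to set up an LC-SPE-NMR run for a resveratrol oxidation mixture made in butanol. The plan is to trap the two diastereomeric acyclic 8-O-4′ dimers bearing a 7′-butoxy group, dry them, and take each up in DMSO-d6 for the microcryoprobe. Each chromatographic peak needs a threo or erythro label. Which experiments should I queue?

Proton spectra alone are tempting with so little material, but they won't do it. Butyl ether pairs have practically equal H-7′/H-8′ couplings in DMSO-d6, about 6–7 Hz, and a more sensitive probe doesn't change that. ROESY can also look the same for both.

My instrument time should go to carbon shifts, with repeated trapping if I need more sample. Both tubes get the same temperature, parameters and referencing. I'll use HSQC and HMBC to find C-7′, which lies downfield of C-8′ in butyl ethers, and make the carbon dimension fine enough to measure half a ppm comfortably. C-8′ should differ by about 1 ppm between the peaks and C-7′ by about half that. Going by precedent, the peak with the higher shift at both positions is threo.

I'll also trap a second portion of each for acetone-d6, since it costs little to see whether threo's H-8′ doublet happens to be wider there. If it is, the labels go in. If not, they go in as provisional and I request an authentic standard.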